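Glance at the average, and you might think that every neuron is mildly suppressed when light stimulation and whisker input reach mouse cortex together. In fact, cells strongly driven by the whiskers add the two responses almost fully, and the shortfall belongs to the others. Why it is so selective is unknown.

You could similarly dismiss DLC1, a protein that restrains the signalling switch Rho. Grind up blood vessel cells containing extra DLC1, and active Rho seems undiminished. Image only their bottom membrane, and activation there is blocked. Both summaries blend an affected part with an unaffected one.

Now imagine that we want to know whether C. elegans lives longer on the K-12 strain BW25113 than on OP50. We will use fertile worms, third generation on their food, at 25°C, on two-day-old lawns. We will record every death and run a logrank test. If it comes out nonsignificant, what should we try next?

Ask what has been blended. Logrank accumulates evidence across the whole of life, so periods without an effect contribute noise and no signal. Early adulthood is our bottom membrane, or our suppressed neurons, and old age is everything else. No analogy tells you which period responds. The timing on BW25113 needs checking, but it is known that several other K-12 diets at 25°C act mostly before about day 10, and that logrank can overlook a 15% difference in mean lifespan.

So go back to the same records. Plot daily mortality on a log scale, looking for early separation that recurs across trials. Run the early-weighted generalized Wilcoxon test, report both tests, and put a confidence interval on the mean difference, which logrank cannot bound. A test added afterward is post hoc and needs a fresh trial. As we haven't started, let's declare Wilcoxon primary today.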